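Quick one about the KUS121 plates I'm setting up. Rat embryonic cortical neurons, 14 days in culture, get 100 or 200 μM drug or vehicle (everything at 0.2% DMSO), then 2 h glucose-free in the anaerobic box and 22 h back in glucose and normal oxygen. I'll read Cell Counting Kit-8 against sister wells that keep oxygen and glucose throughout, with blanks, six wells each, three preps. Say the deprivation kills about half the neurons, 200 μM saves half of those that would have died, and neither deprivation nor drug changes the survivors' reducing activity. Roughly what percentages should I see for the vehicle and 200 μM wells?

You should see roughly 50% for vehicle and 75% for 200 μM KUS121, with the blank-subtracted sister wells set to 100%.

The kit measures reduction of WST-8 to a soluble coloured formazan. Since you're assuming that each survivor keeps its normal reducing activity, the signal follows the number of living cells. Out of every 100 neurons, 50 survive with vehicle, and the drug saves 25 of the other 50, giving 75. That is a gain of 25 percentage points, or 1.5 times the vehicle signal.

This takes the cultures to be mostly neurons, as is usual for embryonic cortical preps grown under neuron-selective conditions. A substantial population of surviving glia would lift both figures somewhat, but the drug would still close about half the gap to the controls. The DMSO is matched throughout, so it doesn't alter the comparison.

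Normalise within each prep, average its six wells, and treat the three preps as your replicates. Expect some scatter around those figures, because the severity of deprivation varies between runs.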